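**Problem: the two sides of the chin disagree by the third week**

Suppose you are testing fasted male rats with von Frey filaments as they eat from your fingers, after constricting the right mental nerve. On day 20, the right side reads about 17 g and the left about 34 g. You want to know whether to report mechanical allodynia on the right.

**Likely cause:** The left side has risen. In fasted, hand-fed male Sprague–Dawley rats, the uninjured side's threshold climbs after constriction while the injured side's stays stable. A reading of 17 g is ordinary, since chin thresholds lie near or above the 15 g limit of paw sets.

**Action:** Keep using filaments reaching 40 g. Plot each side's raw thresholds against its own preoperative baseline and against shams. Expect a flat right side and a climbing left side. With that pattern, report a raised threshold on the left, and state that allodynia on the right is not established.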